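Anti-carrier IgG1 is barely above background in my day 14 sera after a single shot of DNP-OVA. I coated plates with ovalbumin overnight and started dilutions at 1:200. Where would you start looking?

I'd look first at the immunization, because a single dose often gives weak anti-OVA responses, especially without adjuvant or with heavy haptenation, which can mask carrier epitopes and may let hapten-specific B cells outcompete OVA-specific ones.

Rerun from 1:50 on both OVA and DNP-BSA, including naive serum and a known anti-OVA IgG1.

1. If anti-DNP is strong and the control works, the response favors the hapten. Boost at day 21 and bleed a week later, or use a lightly substituted conjugate.
2. If both responses are weak but the control works, suspect priming. Repeat with 50 to 100 µg in alum intraperitoneally, mixed for 30 minutes beforehand.
3. If the control fails, coat high-binding plates with fresh OVA at 10 µg/mL and check the secondary and substrate.

If carrier antibody is your main readout, include mice given unconjugated OVA.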